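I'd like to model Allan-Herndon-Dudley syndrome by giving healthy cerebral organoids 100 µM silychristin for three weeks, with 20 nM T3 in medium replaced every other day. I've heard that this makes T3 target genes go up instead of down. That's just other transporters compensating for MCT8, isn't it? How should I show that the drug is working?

They do rise above T3 alone, as with the deiodinase inhibitor iopanoic acid, but the reason is unsettled. Other transporters might maintain expression, yet that alone wouldn't account for an overshoot. Controls may simply run short of T3 between feeds.

Measure medium T3 48 hours after a full change, against T3-only and organoid-free wells, and confirm viability. Both drugs reduce T3 loss. To separate them, measure 3,3′-T2 and 3′-T1 by LC-MS/MS: T2 stays around 40% of their sum with silychristin but exceeds 90% with iopanoic acid. Use those medium measurements as your evidence of drug activity.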